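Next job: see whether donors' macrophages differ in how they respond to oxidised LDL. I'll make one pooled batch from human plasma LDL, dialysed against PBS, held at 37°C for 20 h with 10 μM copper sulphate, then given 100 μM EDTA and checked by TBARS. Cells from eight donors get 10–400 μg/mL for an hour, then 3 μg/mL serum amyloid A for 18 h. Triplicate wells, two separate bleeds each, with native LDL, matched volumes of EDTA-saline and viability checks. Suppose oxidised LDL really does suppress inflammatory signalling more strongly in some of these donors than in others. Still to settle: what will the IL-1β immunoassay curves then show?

My first thought is that EDTA stops the oxidation but removes nothing, so copper reaches the cells, and my EDTA-saline control lacks it. Assuming a stock of roughly 1 mg/mL, the top dose carries 4 μM copper and 40 μM EDTA, and the bottom dose forty times less. That copper is largely chelated and unlikely to silence macrophages. The EDTA is well below the medium's calcium and magnesium, and the matched volumes cover both its trace-metal binding and the dilution of medium by saline.

Could the oxidation products be peculiar to copper? They could differ from those in an artery, which limits how far I generalise. But every donor gets the same batch, so its chemistry cannot create donor differences unless their cells respond differently.

The LDL particles are also a surface that can bind serum amyloid A, lowering the effective stimulus. That could contribute appreciably at high doses, but it would have to abolish the response in everyone to hide the differences, which is unlikely across a fortyfold range. Native LDL gives me an approximate measure of it, and the viability checks cover toxicity.

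So I expect IL-1β to fall as oxidised LDL rises, with the more susceptible donors' curves falling at lower doses or reaching a lower floor. Serum amyloid A can drive both production and release of IL-1β, so there should be a signal to suppress. Expressed against each donor's stimulated, volume-matched control, the curves should separate most clearly at intermediate doses and keep broadly the same order across both bleeds.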